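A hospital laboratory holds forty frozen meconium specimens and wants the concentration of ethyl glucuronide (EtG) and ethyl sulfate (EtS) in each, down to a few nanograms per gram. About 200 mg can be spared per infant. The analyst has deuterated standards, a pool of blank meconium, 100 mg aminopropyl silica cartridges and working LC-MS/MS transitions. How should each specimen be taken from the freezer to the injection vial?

An electrospray peak depends both on the amount of analyte and on whatever enters the source with it. A useful eluent must therefore release the analyte while leaving the matrix behind.

Both analytes bind as anions to protonated amines. Reasoning from pKa suggests neutralizing the sorbent with methanolic ammonia, but this also releases meconium interferences. Methanol with 5% formic acid likewise releases EtG and impurities together. Two further sources of selectivity are needed.

The first is the solvent. With ammonia in acetonitrile, EtS leaves while EtG and the interferences remain, plausibly held by hydrophilic interactions. The second is acid strength. After that treatment, 1% formic acid in methanol removes interferences, whereas EtG stays until 3% is applied. These facts set the order of work, using freshly made solutions.

1. Homogenize 200 mg with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile, and centrifuge. Halving the acetonitrile can cost about half the recovery.
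2. Condition with 1 mL methanol and 1 mL of 1% aqueous formic acid. Load, wash with 1 mL methanol, and vacuum-dry for 3 minutes.
3. Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
4. Discard washes of 1 mL of 1% formic acid in methanol and 1 mL methanol. Dry for 3 minutes.
5. Collect EtG separately in 1 mL of 3% formic acid in methanol.
6. Evaporate each fraction under nitrogen at 50 °C before combining them in 100 µL of 0.1% aqueous formic acid. Mixed wet, they would form ammonium formate and suppress the signal.

Some matrix survives, so calibrate in blank meconium. Its effect is 100 × (B/A − 1), where B is the response in blank extract spiked after cleanup and A is that in solvent. The acid thresholds are empirical and may vary between brands, so confirm them by assaying all fractions from spiked meconium.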